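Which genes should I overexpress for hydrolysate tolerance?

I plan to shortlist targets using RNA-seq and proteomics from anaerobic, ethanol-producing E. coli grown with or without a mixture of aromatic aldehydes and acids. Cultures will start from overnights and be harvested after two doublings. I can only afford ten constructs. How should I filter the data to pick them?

Most people would keep only genes whose RNA and protein both rise. This early, that discards frmA and sulfur assimilation genes: their transcripts climb, but their proteins are abundant in both conditions, the control's supply having likely arrived with its inoculum. Most proteins clear by dilution, and a quarter of your biomass will still be original.

Harvest again after more than fivefold growth, when agreement is better though imperfect, and measure the mismatched proteins in both inocula. Keep those genes eligible, and choose your ten once you have these measurements.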